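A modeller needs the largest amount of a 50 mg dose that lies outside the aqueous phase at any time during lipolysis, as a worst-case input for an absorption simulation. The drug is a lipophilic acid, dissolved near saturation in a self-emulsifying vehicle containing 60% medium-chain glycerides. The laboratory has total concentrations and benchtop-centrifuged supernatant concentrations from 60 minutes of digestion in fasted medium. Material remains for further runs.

Question 1. Can the existing data supply this input?

They cannot do so reliably. Drug can enter dense oil and precipitate early, then partly return before 60 minutes.

Question 2. Which samples are needed?

Sample just before enzyme, when suspended droplets keep aqueous drug high, and about 5 minutes afterwards, inhibiting lipase immediately. Evidence for this timing is narrow, so check it with a pilot time course.

Question 3. How is the input calculated?

Use 50 mg × (1 − aqueous concentration / total concentration) at the early minimum, correcting for dilution.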